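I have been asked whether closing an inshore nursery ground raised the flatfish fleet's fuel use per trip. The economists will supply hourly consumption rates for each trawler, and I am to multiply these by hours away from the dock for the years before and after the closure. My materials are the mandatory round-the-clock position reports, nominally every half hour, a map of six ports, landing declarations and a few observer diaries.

My fuel estimates depend on both the number of trips and their hours. Units can go silent in port regardless of the mandate, leaving perhaps one trip in eight without a recorded start or finish there. Cutting at mapped ports could turn two trips plus a layover into one expensive voyage. If reporting changed between years, I might blame the closure. Flagging and discarding those trips could skew the comparison too.

So I will tabulate gaps by port and year, then recover the calls. Spare time is gap − (d1 + d2)/v, with d1 and d2 the distances to port on either side and v the steaming speed. I will split when the boat was heading in, is next seen heading out, and had time to stop. I will tune this port by port and match the declarations, rejecting any port the boat could not have reached.

Hours must run to the dock. For tight zones I will add distance/speed, and for wide ones the mean transit from unbroken tracks, by port and direction. Otherwise a 10-nautical-mile zone loses about an hour and a half at each end. The thresholds are local, so I will check durations against the diaries before multiplying.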